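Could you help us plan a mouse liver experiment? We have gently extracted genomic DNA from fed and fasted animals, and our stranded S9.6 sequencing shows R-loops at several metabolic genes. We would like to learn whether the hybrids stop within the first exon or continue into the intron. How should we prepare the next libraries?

Before sonication and pulldown, incubate the DNA overnight at 37 °C with mung bean nuclease, 5 U in 100 µl. It clears the unpaired strand and severs the junctions, leaving most hybrid recoverable. Restriction fragments could span your exon border wherever the hybrid stops. Don't swap in S1, which can move the apparent endpoint and gives less trustworthy strand-specific profiles. The dose comes from TaKaRa enzyme and Arabidopsis DNA, so titrate around it for liver, choosing the amount that sharpens edges while retaining your known peaks. Then compare clustered read starts with the exon border.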